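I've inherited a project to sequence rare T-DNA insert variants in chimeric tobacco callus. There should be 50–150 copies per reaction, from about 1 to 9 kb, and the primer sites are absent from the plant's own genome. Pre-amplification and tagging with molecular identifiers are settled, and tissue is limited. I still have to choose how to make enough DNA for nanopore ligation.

Host background is everyone's first concern, but the plant genome offers these primers no matching sites.

What could steer me wrong is having to predict a long race between unequal runners without knowing their speeds. Invented rates, once compounded, give answers that look decisive and may be wrong by orders of magnitude, especially if the conditions get reset partway. I could easily convince myself that the 1 kb inserts must swamp the 9 kb ones, and waste callus on size fractions.

That takeover doesn't occur with proviruses in human DNA when amplification is split into four purified rounds of ten cycles. Products of 0.7–10 kb persist, in amounts sufficient for a library. Renewed reagents and the removal of primer artifacts are probably responsible, but I can't assume the same outcome in tobacco.

I'll pilot one whole tagged reaction with LongAmp Taq, extending for ten minutes at 65°C. Between the four rounds, I'll clean with 1.0× beads and pass on 10 µl of a 30 µl eluate to fresh mix. Success should mean broad banding, and deduplicated lengths like those of a small limiting-dilution set. I'll fractionate only if long inserts prove to be missing.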